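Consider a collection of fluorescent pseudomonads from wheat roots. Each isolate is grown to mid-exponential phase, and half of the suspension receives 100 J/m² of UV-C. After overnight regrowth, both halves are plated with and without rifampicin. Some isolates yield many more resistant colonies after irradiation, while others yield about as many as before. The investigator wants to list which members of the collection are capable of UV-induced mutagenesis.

The unresponsive isolates cannot be classified until they have been tested at lower doses. A pseudomonad that seems inert at 100 J/m² can show severalfold to tens-of-fold induction at 5 J/m². Excessive killing is the likely reason, since only surviving mutants are counted and overnight growth hides the loss. Even strains with several operons for the error-prone polymerase Pol V can be UV-sensitive.

Divide independent cultures among 0, 2, 5, 10, 20 and 100 J/m², holding medium, density and depth constant. Include controls with and without Pol V. Plate for survival immediately, regrow overnight in the dark, and calculate mutant frequency as resistant cells divided by viable cells. Induction is the median frequency at each dose divided by the unirradiated median. Apply a rank-based test, corrected for multiple comparisons, and report dose and survival alongside.

These doses rest on evidence from few strains, so go lower if the smallest gives the strongest response or still kills heavily. The clear positives stand, but the other isolates remain "inconclusive; lower doses not tested" until retested.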